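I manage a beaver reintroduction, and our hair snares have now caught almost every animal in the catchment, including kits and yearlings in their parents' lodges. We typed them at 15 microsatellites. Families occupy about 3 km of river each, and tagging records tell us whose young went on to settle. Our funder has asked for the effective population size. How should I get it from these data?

A near-complete sample of territorial families contains two kinds of close relatives: young still at home and adults settled nearby. You want to thin the first while keeping the second.

Sibship estimates of effective size (Ne) vary inversely with sibling frequency, so broad removal looks certain to raise them. In wolves, however, stretching removal to about two territory widths can lower them by roughly 40%. That evidence is slim and the cause unproven, so calibrate for beavers.

Group your samples by generation, and choose a first-degree relatedness threshold by simulating pairs from your allele frequencies. Drop one member of each related pair within about 3 km of river. Run COLONY's full-likelihood method with a suitable mating system, then repeat at 1.5 and 6 km, noting the sample sizes.

From the tagging records, compute Ne = (kN − 1)/(k − 1 + V/k). N is the number of territorial adults, and k and V are the mean and variance of offspring that settled, counting only parents whose lives have ended. Prefer the distance that follows this value across generations. Pack count approximates it in European wolves, but do not assume that lodge count will.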